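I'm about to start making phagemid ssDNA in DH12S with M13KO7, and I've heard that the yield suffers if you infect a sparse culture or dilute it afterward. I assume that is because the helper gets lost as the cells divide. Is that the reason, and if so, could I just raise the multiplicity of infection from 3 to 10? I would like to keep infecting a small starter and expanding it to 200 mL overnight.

Ten phage per cell will not save the expanded culture. Dilution after infection can leave you without detectable ssDNA at that dose too. Sparse infection, at OD600 0.05–0.1, gives several-fold less than infection around 0.6.

The reason is less secure than you assume. Poor helper replication over many divisions would fit, but so would thin cultures being more vulnerable to infection and kanamycin. Both lead to the same fix, which is to reach your final volume and an OD600 near 0.6 before infecting, and then leave the culture undiluted.

Not every group sees these losses, so look for them with your construct. Set up 20 mL duplicates at 0.1 and 0.6, each at a multiplicity of 3, and dilute some of each dense culture two hours in. After overnight selection, precipitate equal supernatant volumes, digest with proteinase K, and run a gel.

Keep the starter only if dilution costs you little. If the losses appear, infect the full 200 mL at 0.6 with about 3 × 10¹¹ plaque-forming units.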